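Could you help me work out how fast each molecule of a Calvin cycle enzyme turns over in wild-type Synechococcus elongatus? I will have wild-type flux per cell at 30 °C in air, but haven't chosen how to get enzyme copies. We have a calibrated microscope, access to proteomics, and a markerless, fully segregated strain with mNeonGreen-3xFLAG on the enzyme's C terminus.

If you use the microscope, your numerator will come from natural cells and your denominator from cells changed to make counting possible. Whenever a measuring aid is built into its target, it may alter the amount of that target, and no instrument calibration can recover molecules that aren't there.

In your case, too few enzymes would be credited with the whole wild-type flux, making each look about twice as fast as it is. That size comes from limited experience with this organism: the tag typically cuts abundance by about half, and Calvin cycle enzymes aren't spared. Breakdown of the fusion is one possible reason.

Count the fusion, and double the count for a first estimate. For a publishable rate, grow about four cultures each of tagged and wild-type cells together, and compare whole-cell lysates by mass spectrometry, using peptides common to both forms. Normalize to the bulk proteome, since a binding partner can fall along with the tagged enzyme. Divide your count by the tagged-to-wild-type ratio, and then divide the wild-type flux by that corrected count.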